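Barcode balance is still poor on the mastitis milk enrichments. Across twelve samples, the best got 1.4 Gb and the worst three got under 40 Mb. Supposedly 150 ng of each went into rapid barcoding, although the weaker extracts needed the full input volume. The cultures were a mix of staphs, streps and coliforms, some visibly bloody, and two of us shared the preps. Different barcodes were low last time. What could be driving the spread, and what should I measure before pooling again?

My best bet is that the 150 ng isn't equally usable DNA in every tube. Since the low barcodes change between runs, suspect the extracts rather than the kit.

Quantification comes first. NanoDrop counts RNA and contaminants, and weak extracts may never have reached 150 ng. Staphs and streps also yield poorly without bead beating or enzymatic lysis. Next is carryover of haem, milk components, salts or ethanol, which can inhibit the transposase, especially at full input volume. Uneven fragment lengths and differences in mixing or pipetting between the two of you could add to it.

Measure all twelve by Qubit dsDNA, then check purity, looking for 260/280 near 1.8 and 260/230 around 2.0 to 2.2 (unreliable below about 20 ng/µL). Compare yield against input volume, organism, blood and operator. In the existing run, check read lengths and the unclassified fraction.

Give weak or dirty extracts a 1x AMPure cleanup, elute in 12 to 15 µL, requantify, and barcode equal masses in equal volumes. If there's too little, re-extract a washed pellet with bead beating. Rerunning the worst three before and after cleanup, at matched mass, will test for inhibition.

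If the spread persists, sequence a small trial pool for an hour and rebalance from the reserved barcoded reactions. A two to threefold spread is normal.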